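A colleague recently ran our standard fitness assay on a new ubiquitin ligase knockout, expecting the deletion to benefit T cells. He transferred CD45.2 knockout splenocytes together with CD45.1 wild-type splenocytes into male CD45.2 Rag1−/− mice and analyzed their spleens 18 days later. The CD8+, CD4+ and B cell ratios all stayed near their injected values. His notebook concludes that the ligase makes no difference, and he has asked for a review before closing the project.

The usual approach treats an unchanged ratio as neutral, but that benchmark can be wrong for CD8+ cells. Ordinary CD45.2 CD8+ cells can fall to between a half and a tenth of their CD45.1 competitors in these hosts while CD4+ and B cells hold steady. By keeping pace, his knockout may be displaying a real advantage.

He cannot simply apply a correction, since the bias varies and has been little studied. He should rerun the assay, always including mice given wild-type CD45.2 littermate cells plus the same competitors, with identical host strain, sex, dose and timing. For each mouse and lineage, he should take log2 of the recovered CD45.2/CD45.1 ratio divided by the injected ratio. The knockout average minus the littermate average estimates the gene effect if marker and gene effects multiply. Its confidence interval should account for experiment as a block.

Any advantage should survive a marker swap, and calling it greater expansion would take counts plus division and death assays. Meanwhile, the CD8+ question remains open, and the other lineages show no detectable effect here.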